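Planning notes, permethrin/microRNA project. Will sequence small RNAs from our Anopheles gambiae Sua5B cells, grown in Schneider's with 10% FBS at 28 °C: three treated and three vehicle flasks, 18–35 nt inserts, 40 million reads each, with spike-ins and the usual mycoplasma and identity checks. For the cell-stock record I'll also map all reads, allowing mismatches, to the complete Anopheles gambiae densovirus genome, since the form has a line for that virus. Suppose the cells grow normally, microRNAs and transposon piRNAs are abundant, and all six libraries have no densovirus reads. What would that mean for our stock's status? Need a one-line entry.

Before filling in that line, I should work out how an infected stock could give me nothing. Depth is an unlikely explanation, since I would have about 240 million reads, and abundant microRNAs and piRNAs would show that the libraries span the sizes of viral siRNAs. Divergence is no better, because mapping to the whole genome with mismatches should catch a related strain somewhere. Permethrin cannot be hiding anything either, as the vehicle flasks would be equally blank.

Normal growth offers no reassurance. This densovirus can persist without visible damage, and Sua5B is a line known to carry it. Our sublineage might have lost it, but I should start from the expectation that it is there.

What troubles me is that my evidence of a working assay comes from molecules made by other routes. MicroRNAs and transposon piRNAs have dedicated host precursors, and the spike-ins arrive ready made. The virus has a single-stranded DNA genome and replicates in the nucleus, so I see it only if its transcripts are diced, processed into piRNAs or broken into clonable fragments. A vigorous infection ought to leave at least some such pieces, and their complete absence would argue against one. A quiet infection making little double-stranded RNA, or confined to a few cells, might escape. Nothing in these libraries tells me how many reads a carrier culture would yield, and six flasks from one stock would all share that blind spot.

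I am therefore confident that the result would not justify writing "virus-free", although hidden carriage would remain only a risk. The form asks about the presence of the virus, which one PCR on DNA from the stock, with a positive control, would address directly. Until that is done, my entry will read: "AgDNV status unconfirmed: no reads in six small-RNA libraries; known carrier line; DNA PCR pending."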